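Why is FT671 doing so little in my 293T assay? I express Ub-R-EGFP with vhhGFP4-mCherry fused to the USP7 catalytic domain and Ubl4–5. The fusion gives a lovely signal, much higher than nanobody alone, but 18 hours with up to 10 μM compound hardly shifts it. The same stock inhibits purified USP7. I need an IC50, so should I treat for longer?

Longer treatment is unlikely to help. Held on by vhhGFP4, even inactive USP7 protects the reporter almost fully, a background that nanobody alone underestimates. Loosen the grip with R35Q, changing the arginine just ahead of the nanobody's conserved framework 2 tryptophan. You will sacrifice about half the rescue, but what remains should depend on catalysis. At matched mCherry, check that the active fusion is bright and a catalytically dead version is dim. Then repeat your titration in stable pools for 16–24 hours and fit EGFP relative to untreated cells.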